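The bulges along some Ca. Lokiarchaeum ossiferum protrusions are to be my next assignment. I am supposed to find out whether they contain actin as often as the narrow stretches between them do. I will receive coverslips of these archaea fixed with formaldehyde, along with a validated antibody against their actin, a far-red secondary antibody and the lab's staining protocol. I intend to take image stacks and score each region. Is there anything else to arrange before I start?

Far-red actin imaging in this organism makes me think of the trouble with live probes. In living L. ossiferum, SiR-actin and FastAct_X hardly stain, so darkness says little about whether actin is there. Original FastAct does label it, but protrusion growth in those movies is about half as fast as in unstained cells.

My cells will be fixed, though, and my label is an antibody validated against this very actin. None of those probes is involved, and I am not timing anything. Ordinary immunofluorescence suits the question.

I'll permeabilise and block according to our protocol, apply the primary antibody, wash, apply the secondary, wash again and mount. The routine coverslip without primary antibody will set my background. I'll collect all stacks at the same settings, with a transmitted-light image for outlining bulges and narrow stretches independently of their fluorescence. Then I'll score both kinds of region by one rule and compare them within each cell.

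Nothing more needs ordering. I'll book the microscope and stain the coverslips when they arrive.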